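It is tempting to conclude that an antibody blocked by filling a gap in HIV's sugar coat must bind that gap. Yet the mutation restoring the sugar also blocks antibodies to an adjacent site, so responses to the gap are overcounted. A change made for one purpose can have a second effect.

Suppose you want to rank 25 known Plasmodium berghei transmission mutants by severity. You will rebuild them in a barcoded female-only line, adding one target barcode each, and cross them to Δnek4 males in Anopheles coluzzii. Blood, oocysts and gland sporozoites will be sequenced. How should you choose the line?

This also relies on a supposedly selective mutation, whose side effects would be charged to something else. The mechanisms differ, but the roles match:

| Role | Antibody mapping | Cross |
|---|---|---|
| Intended effect | Cover the gap | Remove male fertility |
| Extra effect | Block a neighbour | Impair offspring |
| Possible error | Overcount gap antibodies | Misjudge target defects |

Prefer Δhap2. On limited evidence, the alternative, Δmap2, is not neutral after fertilization: its barcode is a steady 50% in blood but lower and highly variable in both mosquito stages, possibly from defective sporozoite development. Pilot your line, sampling midguts around day 12 and glands on day 21. Calculate background/(background + target) reads for every replicate, and replace the donor if the share falls or turns erratic.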